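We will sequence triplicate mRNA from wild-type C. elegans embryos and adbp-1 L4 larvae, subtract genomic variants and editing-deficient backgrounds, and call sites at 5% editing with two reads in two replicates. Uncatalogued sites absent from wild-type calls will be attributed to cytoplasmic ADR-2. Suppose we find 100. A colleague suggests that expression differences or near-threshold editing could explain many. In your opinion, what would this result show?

The comparison changes developmental stage as well as genotype, which gives your colleague's concern real force. Embryos and L4 larvae express very different transcripts and edit them to different extents. A site in a larval transcript could be edited normally in wild-type L4 animals yet have no reads in embryos. Being uncatalogued offers little protection, because catalogues tend to miss weakly expressed or lightly edited sites.

The threshold adds to this. At 40 reads, a site edited at 5% in both strains yields two edited reads on average and misses the cutoff in roughly 40% of libraries. Across thousands of sites, these effects could plausibly supply all 100. Subtracting variants and editing-deficient backgrounds addresses neither.

Sequence wild-type L4 larvae, require good coverage in both strains, and compare editing fractions statistically. Confirm survivors by deep amplicon sequencing, and use fractionation to investigate where the editing occurs.

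As designed, the result shows 100 candidate sites detected in mutant larvae, without establishing that they are mutant-specific or edited by cytoplasmic ADR-2.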